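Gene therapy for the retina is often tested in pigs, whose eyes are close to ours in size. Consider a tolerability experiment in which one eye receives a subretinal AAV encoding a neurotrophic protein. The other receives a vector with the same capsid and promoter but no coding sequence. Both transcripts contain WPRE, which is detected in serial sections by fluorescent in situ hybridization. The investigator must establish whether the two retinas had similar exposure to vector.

Most people would begin by comparing mean fluorescence between the eyes. This assumes that each delivered genome yields the same amount of visible RNA, which is unsafe when only one transcript encodes a protein. Coding RNA generally fills the cell body. RNA with no open reading frame tends to form weak puncta, probably because it is retained in the nucleus or broken down faster, even when it carries export elements. A fully dosed control eye can thus appear underdosed. The contrast may persist when the control dose is higher, and even when the protein kills neurons.

Exposure is better judged from anatomical spread and vector DNA. Begin by matching doses with droplet digital PCR, as qPCR titers may depart from it roughly twofold. Specify in the protocol that unequal brightness is expected, and that it will be used neither to normalize outcomes nor to reject eyes at a common cutoff.

Next, use pilot sections and uninjected retina to find a threshold that separates individual puncta from autofluorescence. The spatial measurement depends on this choice. Mark the stretch of retina containing labeled cells in each section, and reconstruct its area from the section spacing. Coverage is the part of that area inside the intended target divided by the whole target area. Unlike a count of bright pixels, it gives dotted and filled cells equal standing.

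Document the patterns under high magnification with a nuclear dye, and reserve intensity comparisons for eyes given the same construct. Widespread faint puncta are consistent with good delivery, whereas missing or misplaced signal suggests a surgical or staining fault. A larger control dose should widen the territory, but adding vector merely to match brightness risks gliosis. For a quantitative claim, measure vector DNA in retinas sampled before any degeneration.

This expectation comes from limited work in rodent brain, and the safeguards are unvalidated. Confirm the pattern in pilot retinas first.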